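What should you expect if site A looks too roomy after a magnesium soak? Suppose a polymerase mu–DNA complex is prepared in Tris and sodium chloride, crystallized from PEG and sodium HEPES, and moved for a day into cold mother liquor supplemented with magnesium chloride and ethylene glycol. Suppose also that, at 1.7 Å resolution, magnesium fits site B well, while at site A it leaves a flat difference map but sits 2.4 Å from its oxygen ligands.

Refine site A as sodium, and expect the map to change very little. Na⁺ and Mg²⁺ each carry ten electrons, so either can account for the same peak. Their bond lengths separate them, with magnesium near 2.1 Å and sodium near 2.4 Å. Good magnesium geometry at site B places no requirement on site A.

Long bonds need more investigation when a crystal has been exposed to calcium. In one calcium-grown form of polymerase lambda, refined occupancies indicate that calcium can still dominate site A after a cold day in magnesium. With that history, you would need an anomalous map to tell sodium from partly occupied calcium. Your preparation, growth and soak solutions supply plenty of sodium and no calcium, so density and geometry are enough.

After changing the atom, remove any leftover magnesium distance restraints, which would pull the ligands inward. Refine with loose restraints and check that the ion's B-factor resembles those of the surrounding oxygens. If the bonds hold near 2.4 Å and the map stays flat, keep sodium.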